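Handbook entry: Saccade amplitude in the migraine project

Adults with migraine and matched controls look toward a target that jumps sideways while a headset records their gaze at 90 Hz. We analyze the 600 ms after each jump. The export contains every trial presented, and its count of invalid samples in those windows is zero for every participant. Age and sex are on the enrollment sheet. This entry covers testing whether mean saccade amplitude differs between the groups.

1. Read the invalid counts first. Gaps can clip saccades, so unequal loss can mimic a group difference even when most recordings lose under 1% and all pass exclusion. That would call for percent invalid samples as a covariate, even if migraine caused the loss. Here every count is zero, leaving nothing to adjust for.
2. Average amplitude within each person, because participants are the independent units.
3. Fit the usual `amplitude ~ group + age + sex`. Report the group estimate and confidence interval as they stand, since missing samples cannot explain them.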